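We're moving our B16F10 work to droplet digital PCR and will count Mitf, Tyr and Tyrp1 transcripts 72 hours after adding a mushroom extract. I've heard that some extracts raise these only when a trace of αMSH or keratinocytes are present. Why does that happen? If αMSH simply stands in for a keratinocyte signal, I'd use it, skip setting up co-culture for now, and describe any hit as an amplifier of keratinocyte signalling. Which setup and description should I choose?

The cause is unknown. The extract might amplify a keratinocyte signal that αMSH mimics, or two weak stimuli might just add together. What has been seen is that either addition can reveal a rise in all three transcripts that plain monoculture misses, even with a working positive control. Changing the counting instrument leaves those culture conditions the same.

Choose αMSH for convenience. Give 0.2 nM with near-limit, non-toxic extract, and compare against 0.2 nM alone, which should be inactive. Save co-culture for remaining negatives, and describe a combination-only hit simply as "active with priming".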